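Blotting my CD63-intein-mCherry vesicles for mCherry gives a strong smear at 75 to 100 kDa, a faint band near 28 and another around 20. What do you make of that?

Most of your mCherry is probably still attached to CD63. The smear fits the uncleaved fusion, assuming a mini-intein, with CD63's variable glycosylation spreading it out. The faint 28 kDa band fits free mCherry, so cleavage looks real but inefficient.

The 20 kDa band is most likely a sample preparation artefact. Mature mCherry breaks at its chromophore when boiled, leaving a fragment of about that size. Both fused and free protein can produce it, so don't count it as released cargo. Proteolysis is the less likely alternative.

To check, run one aliquot boiled and another warmed at 37°C for 20 minutes, with producer lysate and plain mCherry alongside. The 20 kDa band should fade without boiling, though incompletely unfolded mCherry can migrate differently. If it persists, prepare fresh material with protease inhibitors. PNGase F should collapse the smear towards 70 kDa.

If you need more free cargo, look first to the linker or production conditions, since DnaB-type mini-inteins seem to stop cleaving once vesicles are isolated, even when warmed. Sequence the intein and its cargo junction, as the flanking residues strongly affect cleavage. A chemical trigger may not work inside vesicles, so test it on an aliquot against a frozen control. For a pH-sensitive intein, compare pH 6 and 7.4 overnight at 37°C in low-bind tubes. If it is thiol-induced, try 50 mM DTT instead. An inactive intein mutant will tell you how much of the 28 kDa band is true release.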